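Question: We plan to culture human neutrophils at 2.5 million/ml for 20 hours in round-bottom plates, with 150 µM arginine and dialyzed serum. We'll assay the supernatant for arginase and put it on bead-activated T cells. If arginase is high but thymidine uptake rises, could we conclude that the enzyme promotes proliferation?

Best answer: No. You'd be crediting a mixture's effect to the one ingredient you measured, at a single collection time. When one ingredient acts promptly and another works by gradually consuming a nutrient, early samples reflect the prompt one, however much enzyme they hold.

Here the slow ingredient is arginase, and you would be crediting it with another molecule's work. Neutrophils release a small, unidentified T cell stimulant within minutes, whereas arginine depletion needs about 48 to 72 hours of conditioning to dominate. A 20-hour supernatant can therefore boost division despite high arginase activity.

Harvest at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start, and include an inhibitor-only control. Measure arginine at each harvest. Expect the early boost to survive arginase inhibition, and the late suppression to be reversed by it.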